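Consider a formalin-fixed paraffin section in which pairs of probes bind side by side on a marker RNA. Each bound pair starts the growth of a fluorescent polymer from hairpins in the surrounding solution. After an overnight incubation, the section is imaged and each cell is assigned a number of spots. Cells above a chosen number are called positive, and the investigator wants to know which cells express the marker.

Taking every spot as RNA can overcall positives. Observed counts are N = T + A + H, the sum of true, autofluorescent and nonspecific hairpin spots. Detecting T against autofluorescence requires bright polymers, so shortening amplification is costly. H probably arises from excess hairpins, which suggests lowering their concentration instead. Hence try 6 nM each rather than 60 nM, still overnight.

Support is limited to one laboratory, so estimate H as no-probe counts minus no-hairpin counts at 6, 20 and 60 nM. Select the lowest concentration that preserves detection in known expressing cells.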